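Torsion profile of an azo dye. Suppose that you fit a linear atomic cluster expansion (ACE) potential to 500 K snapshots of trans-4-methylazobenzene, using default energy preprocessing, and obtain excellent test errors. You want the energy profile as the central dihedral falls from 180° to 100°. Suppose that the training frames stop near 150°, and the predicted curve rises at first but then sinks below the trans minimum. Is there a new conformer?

The curve turns over where the training frames have run out, a region your test errors do not cover. Suspect the energy reference first. In unsubstituted azobenzene, ACE fitted to mean-subtracted energies gives just such a spurious drop, even though no bond breaks. Isolated-atom references keep the profile reasonable much further, with some overestimation. The mechanism is unresolved, and the benefit needs confirming for your derivative.

To refit, calculate each element's isolated-atom energy E0(Z) at the training level of theory and lock the one-body terms to these values. Fit forces along with E_total − Σ_Z N_Z E0(Z), where N_Z counts each element's atoms. Switch off target centering, or the original reference returns. Choose slightly more regularization than gives the smallest force error. A small rise in test error is expected and is no reason to revert.

Check about ten DFT points between 180° and 100°. If the refit misses them, add twisted training geometries and repeat with fresh points. Set the supposed conformer aside and proceed with the refit.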